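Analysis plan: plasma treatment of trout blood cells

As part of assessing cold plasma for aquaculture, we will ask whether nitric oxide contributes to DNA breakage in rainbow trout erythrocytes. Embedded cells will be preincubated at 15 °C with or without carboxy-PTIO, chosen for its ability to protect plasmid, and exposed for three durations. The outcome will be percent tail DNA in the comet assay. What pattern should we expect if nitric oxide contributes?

We expect less damage with scavenger, provided that applying it is harmless. Protection of plasmid does not establish that. Embedded human lymphocytes given carboxy-PTIO from a 1 mM stock in distilled water for 30 minutes at 37 °C show around 60% visually scored damage, whether or not plasma follows. Outcomes are mixed across laboratories, and in some other cells and assays the compound adds no damage or lowers it. For trout cells, we will treat a high, flat curve as a risk to check, since it would leave the comparison of exposed groups uninformative.

1. Before any exposures, we will prepare erythrocytes with buffer, with vehicle and with carboxy-PTIO, plus a hydrogen peroxide positive control. Cell source, dose, embedding, incubation time and temperature will match the main experiment.

2. We will confirm that the positive control responds and examine raw tail DNA. A scavenger control will count as clean if it falls within the replicate variation of low buffer and vehicle scores.

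3. If vehicle exceeds buffer, we will reformulate the vehicle and start again. If scavenger exceeds vehicle, we will conclude that the reagent adds damage under our conditions.

4. For reagent damage, our first attempt will be a reduced concentration or contact time. Because there may be no condition that is both harmless and effective, each revision will get a fresh unexposed control.

5. We will verify that any revised dose still protects plasmid from plasma, taking this as evidence about naked DNA only.

6. We will plot raw scores for every exposure alongside the unexposed values. We will not subtract an elevated baseline, which would make uniformly damaged cells appear fully protected.

If the scavenger-only control is clean, we will compare groups at each duration and take reduced damage as support for nitric oxide's involvement. If it stays high or is unavailable, we will report that involvement as undetermined.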